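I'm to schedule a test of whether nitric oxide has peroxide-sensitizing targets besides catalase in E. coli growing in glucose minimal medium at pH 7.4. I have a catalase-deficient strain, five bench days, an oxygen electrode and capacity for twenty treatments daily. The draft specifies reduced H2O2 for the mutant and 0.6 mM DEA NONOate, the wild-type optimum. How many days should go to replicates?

Before counting replicates, I notice that I'd be repeating a single dose tuned to a target that is now missing. When a treatment has competing effects, losing the dominant one can bring their sum close to zero. Replication would only measure that zero more precisely.

In LB at pH 8, low donor doses sensitize catalase mutants by halting respiration, while 0.6 mM adds enough protection to hide this, possibly by sequestering iron. My medium and pH could shift both the exposure and the response, so cancellation here is just a suspicion. Still, I could spend the week building a convincing false negative.

Replicates must wait until I've explored lower donor doses. On day one I'll find the least donor that stops oxygen uptake, and a roughly bacteriostatic peroxide level, starting near the LB values of 0.06 mM donor and 0.5 mM H2O2. On day two I'll cross four peroxide levels, including zero, with five donor levels: zero, the threshold, twice and five times that, and 0.6 mM. That leaves three days for independent repeats of the grid, and I'll keep the low doses in all of them.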